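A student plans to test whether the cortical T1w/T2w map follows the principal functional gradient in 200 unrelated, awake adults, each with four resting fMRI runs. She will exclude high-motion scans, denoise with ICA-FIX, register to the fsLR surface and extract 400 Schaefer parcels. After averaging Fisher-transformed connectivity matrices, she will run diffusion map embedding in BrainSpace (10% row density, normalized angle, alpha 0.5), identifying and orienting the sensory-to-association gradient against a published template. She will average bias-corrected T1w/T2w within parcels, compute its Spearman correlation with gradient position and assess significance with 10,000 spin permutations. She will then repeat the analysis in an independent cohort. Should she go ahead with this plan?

Both maps vary smoothly across the cortex, so my first concern is how much independent information 400 parcels contain. Parcels are roughly 2 cm across, while the broad patterns extend over several centimetres, leaving perhaps a few dozen effectively independent regions. An ordinary correlation test would overstate the evidence, but her spin test largely preserves that smoothness in the null. Spherical distortion and the medial wall make it imperfect, mainly affecting borderline results. Ten thousand rotations resolve probabilities to about 0.0001, which is ample.

Next I wonder whether the connectivity data can support a stable gradient. Up to 800 runs contribute to the average, so sampling noise should be small relative to the large-scale structure. Keeping 10% of each row leaves about 40 connections per parcel, and normalized angle similarity should give a well-connected graph. The leading gradients can swap order or flip sign, but matching to a published template handles this without using the T1w/T2w result.

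Could a shared artefact create the relationship? T1w/T2w is sensitive to field inhomogeneity, and fMRI loses signal in orbitofrontal and inferior temporal cortex. However, she uses bias-corrected values, and severe dropout affects a minority of parcels, making it unlikely to produce a strong rank correlation across the whole cortex. Motion exclusion and ICA-FIX address the other obvious contamination. Parcel averaging blurs fine boundaries, but the trend she is testing is much broader than a parcel. T1w/T2w is also an imperfect measure of myelin, though her question concerns only the map itself.

I'm fairly confident that the remaining risks are small for a claim about spatial correspondence between group maps, and the independent cohort will show whether the result depends on this sample. She should go ahead as planned.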